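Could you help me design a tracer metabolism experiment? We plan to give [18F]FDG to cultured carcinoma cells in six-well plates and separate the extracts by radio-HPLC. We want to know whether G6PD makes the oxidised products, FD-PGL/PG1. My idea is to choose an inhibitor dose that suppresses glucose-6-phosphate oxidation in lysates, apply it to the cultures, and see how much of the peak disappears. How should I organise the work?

Base the enzyme assignment on knockdowns, because your lysate assay may not even predict which way the peak moves. In HT29 cells, the G6PD inhibitors DHEA and G6PDi-1 increase FDG uptake and the FD-PGL/PG1 share of radioactivity. Yet G6PD knockdown without drugs lowers that share, while knocking down H6PD, the enzyme usually credited, does little. Your design could therefore dismiss a real contributor.

1. Transfect separate wells with 12.5 nM siRNA pools against G6PD or H6PD, alongside a non-targeting control.
2. Confirm depletion by immunoblot, label without inhibitors at 72 h, and compare product shares.
3. Establish each drug's direction in your own line and medium, since results differ between labs. Give intact cells drug or vehicle 1 h before FDG, then label for 1 h, starting at 1 g/L glucose.
4. Record uptake per cell and the FD-PGL/PG1 share.

If a drug increases the share, stop using that peak to report its inhibition. Credit G6PD with a contribution if its confirmed knockdown lowers the share.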